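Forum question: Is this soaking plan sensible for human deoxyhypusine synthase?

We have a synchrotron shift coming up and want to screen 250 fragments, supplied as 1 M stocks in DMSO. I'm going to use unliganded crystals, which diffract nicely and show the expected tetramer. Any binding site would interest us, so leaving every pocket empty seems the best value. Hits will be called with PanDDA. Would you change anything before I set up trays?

Best answer: A PanDDA event arises when the density in one crystal differs from what the other crystals lead the program to expect. A bound fragment produces such a difference, but so can a poorly ordered stretch of protein. In your enzyme, the NAD-binding loops are disordered when NAD is absent, even though the crystals diffract well and the architecture is intact. False events swamp the apo analysis, mostly from those loops, with others from the partly ordered N-terminus.

So change one thing and grow the crystals with NAD. That orders the loops and makes the screen interpretable.

1. Supplement the protein at 20 mg/mL with 5 mM NAD.
2. Mix it 1:1 with mother liquor and let the crystals grow. Have the NAD there from the start, because soaking it into finished apo crystals hasn't been shown to do the same job.
3. Dilute each 1 M stock tenfold with mother liquor, giving 100 mM fragment and 10% DMSO.
4. Soak for 24 hours, then flash-cool two crystals per fragment and collect your data.
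5. Make the search model as complete as the density permits, which takes little effort, and run PanDDA.
6. Look at any unexplained density next to a ligand before you discard it. Fragments can stabilize a real alternative conformation of the protein.

Expect the N-terminal ball-and-chain motif to remain partly flexible with NAD present. It doesn't spoil the screen, and fragments can still be found near it.

As for value, you give up the NAD pocket, but fragments still bind in the rest of the active site and in its entrance tunnel. Apo crystals, starting with a pilot, would be the choice only if the NAD pocket itself were your target. Since any site will do, set up your trays with NAD.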